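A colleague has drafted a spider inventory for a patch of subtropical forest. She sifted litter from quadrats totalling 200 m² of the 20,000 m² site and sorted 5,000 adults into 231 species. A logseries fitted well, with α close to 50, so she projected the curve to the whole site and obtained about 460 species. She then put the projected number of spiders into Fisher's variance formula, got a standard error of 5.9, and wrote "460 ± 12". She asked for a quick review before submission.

The estimate can stay, but its margin should be about four times wider. Her 5.9 is simply √(α ln 2), the ceiling that Fisher's species-count variance approaches in any large collection. Evaluating it at site size ignores that 99% of the litter was never examined.

She should recompute from what she observed: s species and n individuals in area a, out of a total area A. Set ω = aα/n, x = a/(a + ω) and X = A/(A + ω). With S as the projected total, the number unseen is U = S − s, and

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Here ω = 2 m², x = 0.990, X is almost 1 and U is about 230. Chance variation in unseen species contributes 230, and parameter uncertainty contributes about 290. The standard error is about 23, giving a 95% interval of 460 ± 45.

She should label this as conditional on a site-wide logseries. It omits clumping and model error, and field validation reaches only to doubling the sampled area.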